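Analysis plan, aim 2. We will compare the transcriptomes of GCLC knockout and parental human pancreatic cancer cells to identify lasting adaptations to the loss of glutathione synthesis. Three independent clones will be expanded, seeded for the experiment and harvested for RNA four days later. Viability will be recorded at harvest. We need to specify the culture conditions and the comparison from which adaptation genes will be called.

The natural choice is ordinary medium with vitamin E to block ferroptosis. However, most unsupplemented GCLC-null pancreatic cancer cells die within three to four days, partly through caspases, and vitamin E does not rescue them. That harvest would sample dying cultures.

**Culture.** Clones will be derived and kept in DMEM with 7.5% FBS, 3 mM freshly dissolved reduced glutathione and 100 µM β-mercaptoethanol. This largely prevents death while intracellular glutathione stays depleted, preserving the state we want to study.

**Viability check.** Because results differ between labs, we will compare propidium iodide staining after 72–96 hours in unsupplemented medium, the full recipe and 10 µM vitamin E alone. An xCT knockout will show that the vitamin works. Rescue of our clones by vitamin E would prompt BODIPY C11 confirmation of lipid peroxidation and added ferroptosis protection, but we expect only the recipe to protect them.

**Comparison.** We will report the knockouts' slower growth alongside expression changes, and call adaptation genes between knockout and parental cultures both grown in glutathione plus β-mercaptoethanol.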